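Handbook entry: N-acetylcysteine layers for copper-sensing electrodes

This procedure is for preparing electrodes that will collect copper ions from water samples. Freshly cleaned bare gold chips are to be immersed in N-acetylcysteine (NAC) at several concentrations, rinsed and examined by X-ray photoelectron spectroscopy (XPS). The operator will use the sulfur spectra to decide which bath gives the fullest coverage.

1. Confirm what the NAC will meet. On gold carrying ultrathin chitosan, concentrated NAC coupling baths thin the film, and sulfur bound to the metal likely signals lost coating. These chips are bare, so there is no coating to lose and binding to gold is the goal.

2. Rinse every chip identically and dry it under nitrogen. Loose NAC would add sulfur without adding coverage.

3. Record the sulfur and gold regions with the same settings throughout. Include a chip immersed in solvent alone to establish the background.

4. Fit the sulfur doublet whose main peak lies at 162 eV. This comes from sulfur bound to gold, so its growth here means that more NAC has assembled. Fit any signal near 164 eV separately, since it can come from unbound material.

5. Plot the ratio of bound sulfur to gold against bath concentration. Using a ratio reduces the effect of overall intensity differences between chips.

6. Choose the lowest concentration at which that ratio levels off, and prepare the electrodes in that bath.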